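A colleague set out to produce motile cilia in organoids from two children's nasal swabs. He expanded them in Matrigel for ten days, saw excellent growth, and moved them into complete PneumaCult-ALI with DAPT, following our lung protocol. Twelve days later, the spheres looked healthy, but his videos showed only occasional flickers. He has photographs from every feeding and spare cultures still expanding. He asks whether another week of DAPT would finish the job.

Before extending DAPT, he should search his photographs for lumens. The lung schedule assumes hollow organoids, whereas nasal ones mostly stay solid however well they grow. Since cilia normally project inward in Matrigel, a solid sphere probably has nowhere to put them.

If cavities are scarce, I recommend restarting with the spare cultures. On day 0, he should replace expansion medium with Advanced DMEM/F-12 supplemented only with HEPES, GlutaMAX and penicillin/streptomycin stocks at 1% each. All growth factors and inhibitors, including DAPT, stay out. He should refresh this on day 2 and confirm on day 4 that lumens are both commoner and wider.

He can then begin complete PneumaCult-ALI, including supplements, heparin and hydrocortisone, plus 10 µM DAPT, changed every two days. On days 10–14, he should look for dense luminal beating at about 400×.

The case for pretreatment is observational, and experience elsewhere is mixed. He should therefore keep parallel wells on his original schedule and compare the proportion of all organoids that beat.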